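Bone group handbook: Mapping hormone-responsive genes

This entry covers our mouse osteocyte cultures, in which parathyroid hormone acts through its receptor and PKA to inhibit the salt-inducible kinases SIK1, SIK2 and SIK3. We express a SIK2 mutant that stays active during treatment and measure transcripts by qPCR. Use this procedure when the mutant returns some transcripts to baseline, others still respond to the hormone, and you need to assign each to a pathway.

1. Record the remaining transcripts as "not restored by SIK2." The hormone still inhibits SIK1 and SIK3, so their targets can keep responding even when the construct works perfectly.
2. Confirm which SIKs are expressed and inhibited, because only those are candidates.
3. Test two chemically distinct pan-SIK inhibitors without hormone. If both mimic the unrescued response, another SIK probably controls it.
4. Knock down the receptor and PKA in turn during treatment. A weaker response places the gene downstream of them, but PKA has many other substrates, so this alone cannot implicate SIKs.
5. Knock down each SIK separately, check that the others are spared, and measure all transcripts together. Give this step the most care, since it reveals whether different genes follow different isoforms. Combine knockdowns if single ones do nothing, because isoforms can cover for each other.
6. Repeat the rescue with the implicated isoform, which tests whether its inhibition explains the hormone's effect.
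7. Favor another pathway if verified inhibition of all SIKs leaves the transcript unchanged or restoring all relevant SIKs fails. Deciding earlier risks dropping a real branch from the map.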